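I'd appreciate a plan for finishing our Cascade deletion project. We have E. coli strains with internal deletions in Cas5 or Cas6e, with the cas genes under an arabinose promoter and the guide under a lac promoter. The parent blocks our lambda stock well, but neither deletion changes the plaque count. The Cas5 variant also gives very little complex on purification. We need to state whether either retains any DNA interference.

Switch to measuring plasmid transformation in cells that are already induced. Plaques can miss weak interference altogether, even though the parent's effect on phage is much larger than its effect on plasmids. Repeated infection cycles probably mask partial defence, whereas a colony depends on establishment in one cell.

1. Build three plasmids on a backbone compatible with your resident ones: empty vector, the protospacer with a functional PAM, and an identical target with a known escape mutation, such as a first-position seed mismatch.

2. Grow both variants, the parent and a no-spacer strain with 1 mM each of IPTG and arabinose before making them competent. Complexes must be present when the DNA arrives.

3. Electroporate separate aliquots with about 10 ng of each plasmid and select for the incoming marker. Use at least three independent batches per strain.

4. Convert counts to colonies per microgram. Within each batch, calculate I = log10(empty-vector efficiency / target efficiency), which cancels competence differences. Subtract the no-spacer value to correct for plasmid quality.

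5. Confirm that the parent gives I near 2 and that the escape plasmid transforms like empty vector in every strain.

6. Set your cut-off from replicate scatter around the no-spacer baseline. Any reproducible, target-specific reduction is activity, however small beside the parent's. Call a variant dead only if its confidence interval includes zero and excludes about 0.5, or threefold. That margin is a working suggestion. Repeat ambiguous cases.

Poor recovery of the Cas5 variant does not settle the question, since a complex that purifies badly may still work in cells. The Cas6e variant may simply lack mature guides, so supply them independently of processing before blaming interference.

The evidence for the sensitivity advantage is thin, so include a known weakened control, such as a suboptimal PAM. Report any negative as undetectable under these conditions.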